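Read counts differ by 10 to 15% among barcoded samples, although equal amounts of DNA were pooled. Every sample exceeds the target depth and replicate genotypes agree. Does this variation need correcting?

No, it doesn't need correcting. A spread of 10 to 15% is very even for a barcoded pool. Small differences in quantification, pipetting, ligation and amplification produce that much even with equal DNA inputs. Every sample exceeds your target depth and your replicates agree, which are the checks that matter.

Go ahead with genotype calling using all the reads and your usual depth and quality filters. Downsampling would only discard useful data. Keep the same pooling method next time, and revisit it only if samples start falling below target or the same barcode comes up very low across runs.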